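To time proton transfer inside lipid vesicles, chemists trap pyranine, a dye that sheds a proton when lit. Although the dye loves water and the lipid is neutral, transfer can run at about half its open-water rate, probably because dye associates with the membrane.

To test a photoacoustic scanner, engineers fill narrow PTFE tubing with indocyanine green. The image can be a ring instead of a disc, with a spectrum shifted to longer wavelengths, probably because dye collects on the wall. In both cases, a mere container seems to create a second population of molecules.

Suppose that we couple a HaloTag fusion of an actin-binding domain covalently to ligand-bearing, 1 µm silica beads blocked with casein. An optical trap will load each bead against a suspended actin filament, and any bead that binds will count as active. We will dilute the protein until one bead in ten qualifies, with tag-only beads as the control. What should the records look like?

Here too, dissolved molecules meet a surface assumed to ignore them. Many weak contacts can hold some in place, and these needn't behave like the rest. The casein coat corresponds to the membrane or tube wall, and the fusion protein to the dye. Expect beads that bind again and again, but also allow for some that bind once and never again, probably because load strips off an adsorbed molecule. These inflate the active fraction, and their lifetimes may be too short, since either anchor or bond can fail.

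Covalent coupling and blocking do not exclude such beads, and the tag alone cannot reveal them because it doesn't bind actin. Measure their frequency on ligand-free beads that are blocked, incubated with the full fusion and washed identically. Require at least two separate loaded events before calling a bead active, and improve washing or raise that cutoff if the ligand-free beads pass. Keep single-event beads in the total tested, but exclude their lifetimes.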